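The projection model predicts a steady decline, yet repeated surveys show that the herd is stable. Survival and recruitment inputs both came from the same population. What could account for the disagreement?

My first suspect is underestimated adult female survival, because growth in long-lived herbivores is so sensitive to it. Counting failed collars or emigrants as deaths, or marking mostly old animals, can turn stability into apparent decline. Recheck uncertain fates and refit with those animals censored.

Next, check the model's bookkeeping. Recruitment measured in late winter already includes most first-year mortality, so applying full juvenile survival counts those deaths twice. Also confirm that you halved for sex only once and that the age classes match the census date.

Missed young will also depress recruitment, as will yearlings of both sexes classed as adult females. In wild sheep and similar species, suspect this if yearling counts are implausibly low. Put all yearlings in the denominator, then calculate female young as 0.5 × ratio × (adult females + 2 × yearling females). The 2 restores the yearling males a female-only model omits, assuming surveys encounter both sexes equally.

If the inputs hold up, immigration may be sustaining a herd that cannot replace itself. Movement or genetic data would help test this and support an immigration term.

The surveys could also be missing a real decline. A 3% annual loss is easily hidden in five years of noisy counts, especially if effort improved, so correct for sightability and compare the same years as the vital rates.

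The quickest start is to bootstrap the projected growth rate and its difference from the survey trend. If that interval includes zero, there may be no conflict. Otherwise, solve for the survival, recruitment or immigration needed for stability and see which is plausible. If several are, fit an integrated population model and carry both trends into management advice meanwhile.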